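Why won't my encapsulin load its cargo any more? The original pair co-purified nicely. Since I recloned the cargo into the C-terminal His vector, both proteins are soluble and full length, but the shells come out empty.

The new His tag is most likely masking the targeting peptide. In most common encapsulin systems, that peptide sits at the cargo's extreme C terminus and docks into a pocket inside the shell, so adding residues after it can impair loading while leaving both proteins soluble.

1. Check the sequencing across the cargo's 3′ end. Losing a short targeting peptide during recloning would barely show on a gel.
2. If the peptide is intact, restore the stop codon directly after it. Move the His tag to the N terminus if you need it, or put it before the peptide with a flexible linker.
3. If that doesn't rescue loading, look at expression. A new vector can change the amount or timing of cargo, which generally has to be present as the shells assemble. Check that the plasmids have compatible origins, then induce cargo an hour or so before the shell if the promoters allow it, or return to the original vector arrangement.

The quickest test is to run the original pair, the current version and the stop-codon version side by side. Isolate shells by size exclusion or sucrose gradient, and look for cargo in the shell fractions on a gel. Rescue by the stop codon alone pins it on the tag.

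Avoid judging loading by nickel pull-down, because a properly encapsulated His tag is hidden from the resin and you will mostly recover free cargo.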